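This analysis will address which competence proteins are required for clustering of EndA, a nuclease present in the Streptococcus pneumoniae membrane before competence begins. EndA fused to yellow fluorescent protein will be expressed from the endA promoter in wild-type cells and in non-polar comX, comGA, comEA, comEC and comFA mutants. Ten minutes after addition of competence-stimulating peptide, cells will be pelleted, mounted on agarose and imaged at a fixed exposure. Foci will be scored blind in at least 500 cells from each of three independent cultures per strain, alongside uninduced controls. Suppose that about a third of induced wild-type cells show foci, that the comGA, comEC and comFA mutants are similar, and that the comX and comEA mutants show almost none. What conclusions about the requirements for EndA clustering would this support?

EndA is already in the membrane when the peptide is added, so a focus appearing within ten minutes mainly represents redistribution of existing protein. ComX is the sigma factor that switches on the late competence genes, including the other four tested here. ComGA is needed to build the pilus that captures DNA, ComEA is the DNA receptor, ComEC forms the entry channel, and ComFA helps drive import.

A strain could also lack foci if it degraded the fusion. However, that would require the comX and comEA deletions to destabilise a protein that normally persists in non-competent cells, where neither gene is appreciably expressed. An induced comX mutant is, in this respect, much like an uninduced cell. Loss of the reporter is therefore unlikely, and the fixed-exposure images would reveal it as a loss of membrane fluorescence relative to the uninduced controls. Failure to cluster leaves that fluorescence spread around the cell.

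The result will be read as showing that EndA clustering requires ComX and ComEA, but does not individually require ComGA, ComEC or ComFA. Because ComX is needed to express comEA, the simplest explanation for the comX defect is the absence of ComEA, although other late gene products could also contribute. Since the mutations are non-polar, the comEA defect can be assigned to ComEA itself, and the normal clustering of the comEC mutant supports this.

Normal foci in the comGA, comEC and comFA mutants further indicate that clustering needs neither pilus-mediated DNA capture nor transport across the membrane. The supported model is that competence induces ComEA, which then recruits pre-existing EndA into clusters independently of DNA import. These data leave open whether the two proteins make direct contact, and whether ComEA is sufficient on its own.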